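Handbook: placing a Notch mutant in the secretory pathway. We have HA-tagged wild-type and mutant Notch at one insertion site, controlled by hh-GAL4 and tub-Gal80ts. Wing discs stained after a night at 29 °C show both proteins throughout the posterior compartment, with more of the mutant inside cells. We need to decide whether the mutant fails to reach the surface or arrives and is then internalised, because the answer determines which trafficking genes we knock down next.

Calling the internal signal endocytosed could send you after the wrong genes. Overnight induction mixes protein of all ages, and newly made Notch forms endoplasmic reticulum (ER) puncta that resemble endosomes. Follow a young batch instead.

1. Shift larvae from 18 °C to 29 °C for only two hours. This can already give detectable protein in single, well-separated posterior cells, so clones are unnecessary.
2. Fix some immediately and take full-height stacks at high magnification. The protein starts around the nucleus, where apical images miss it. Confirm ER with Calnexin, and judge background from the anterior compartment.
3. Return the rest to 18 °C to restore repression. Look for wild-type Notch in the Golgi (Golgin84) at one hour, the apical membrane at two, and endosomes (Rab5, Rab7) at four.
4. Compare the mutant at each time. Persistent ER signal points to export genes, whereas surface arrival followed by endosomal accumulation points to later sorting.

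These timings rest on limited qualitative observations, so verify them with your wild type. Modest rate differences may escape detection.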